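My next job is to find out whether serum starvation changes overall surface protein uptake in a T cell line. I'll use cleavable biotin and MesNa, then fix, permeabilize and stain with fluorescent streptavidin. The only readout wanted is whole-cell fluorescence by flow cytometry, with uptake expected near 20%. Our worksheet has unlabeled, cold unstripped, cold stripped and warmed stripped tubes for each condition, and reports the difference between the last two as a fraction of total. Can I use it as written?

The thing that could spoil an assay like this is biotin that stays on the surface after MesNa. It gets counted as internal whenever someone takes the whole warmed signal for uptake. It is most troublesome in proteomics, where a slowly internalized protein may have as much label outside as inside. There I would consider covering the remainder with free streptavidin before lysis.

But I'm being asked for a bulk flow measurement, and the worksheet already takes away the cold stripped tube. Subtraction is enough for that purpose. Different labs are left with different amounts after stripping, and that tube will tell me mine in each condition on the day.

I'll check the arithmetic. If uptake is 20% and the strip leaves 2%, the warmed tube should read 0.20 + 0.02 × 0.80, or 21.6% of total. Subtracting 2% gives 19.6%, which is close enough for this question.

So the work goes as follows:

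1. I'll set up all four tubes for both fed and starved cells, label all but the blanks on ice, and warm only the uptake tubes.
2. With everything back at 0–4 °C, I'll wash in Mg/Ca-PBS. The tubes to be stripped get three rounds, in darkness, of 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
3. I'll rinse, quench for 10 minutes in darkness with 5 mg/mL iodoacetamide, and wash again.
4. I'll fix, permeabilize and stain all tubes together, and acquire them at the same settings.
5. For each condition, I'll divide warmed stripped minus cold stripped by cold unstripped minus unlabeled.
6. I'll look over the cold stripped values as I enter them, so that I know what our strip leaves.

The result will describe total labeled protein, and I won't claim that any particular receptor behaves the same way. Nothing here calls for an extra treatment. I'll use the worksheet as written.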